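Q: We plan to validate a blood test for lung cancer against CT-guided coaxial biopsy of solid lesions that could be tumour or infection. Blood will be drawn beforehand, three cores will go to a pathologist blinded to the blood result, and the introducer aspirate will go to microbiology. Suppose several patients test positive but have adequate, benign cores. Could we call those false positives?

Best answer: The obvious worry is a biased pathologist, but yours is blinded.

Look instead at how you collect two specimens and search only one for cancer. Even the better of two methods has misses, and the poorer one can recover some, provided they don't always fail together. Here cores miss roughly one cancer in eight, and the aspirate that might reveal it is all being cultured. Your blood test would be penalised for finding real cancers, so its specificity would look too low. You couldn't call those results false.

An aspirate cell block is less sensitive than cores, but catches different cancers, for unknown reasons. Adding it roughly halves the misses, on retrospective evidence from one centre. After coring, aspirate through the introducer with a 10 mL syringe, keep microbiology's share sterile, and fix the rest in formalin for a cell block. Count malignancy in either specimen, and settle the remaining disagreements by further biopsy, surgery or about two years of follow-up.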